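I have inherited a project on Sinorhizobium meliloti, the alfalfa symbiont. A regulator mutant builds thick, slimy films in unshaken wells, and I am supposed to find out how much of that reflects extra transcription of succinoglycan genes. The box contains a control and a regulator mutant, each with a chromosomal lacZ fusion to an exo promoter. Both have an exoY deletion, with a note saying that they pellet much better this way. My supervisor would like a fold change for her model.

The films I need to explain come from cells that make succinoglycan, and neither boxed strain can. Having the deletion on both sides only helps if the regulator acts the same way with and without exoY. If the mutations interact, I could measure something like a doubling where the intact cells hardly change. More replicates, or rebuilding those same genotypes, would simply repeat it.

So my main job is to put the same single-copy fusion into wild type and the regulator mutant with all matrix genes intact. I will grow these beside the boxed pair, with independent cultures of each, using the medium, temperature and unshaken wells that produce the films.

I will deal with the slime at harvest by collecting film and liquid together, dispersing them thoroughly, and reading OD600 from the suspension I assay. If lumps survive, I will cross-check with total protein, since undercounting biomass would inflate the slimier strain's activity.

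For each culture, Miller units are 1000 × (OD420 − 1.75 × OD550)/(minutes × mL × OD600).

My supervisor gets mutant divided by wild type from the intact pair, with a confidence interval and the absolute difference. If that ratio is near one, her model should have no substantial transcriptional effect at this promoter. I would then look at other outputs, since a film can need succinoglycan without this regulator controlling its transcription.

The boxed pair tells me whether the mutations interact. I will run a two-way ANOVA on log activity and examine the interaction term. If the two ratios agree within a usefully narrow interval, I can use the easier strains for this promoter and condition. Otherwise, I will recheck strains and normalisation and keep the intact value.

The evidence for this distortion comes from one regulator and promoter in another species, and its mechanism is unknown. Here it could be smaller, reversed or absent, and my four strains will show which.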